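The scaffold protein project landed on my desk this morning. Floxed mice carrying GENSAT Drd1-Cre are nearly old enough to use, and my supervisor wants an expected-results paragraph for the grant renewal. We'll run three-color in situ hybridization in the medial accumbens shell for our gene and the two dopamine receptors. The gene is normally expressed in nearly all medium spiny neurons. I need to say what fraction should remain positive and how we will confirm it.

The standard reasoning would have me write "half," with D1 cells losing the message and D2 cells keeping it. But that treats adult receptor expression as a map of deletion, when a cell stays recombined after any past episode of Cre activity. With this driver, most shell D2 cells can lose the message as well.

I'll therefore describe two outcomes: selective loss, or broad loss leaving only around a quarter of neurons positive. Much of that quarter could be background, since a probe directed at deleted exons may still flag about a fifth of cells in a complete knockout.

To distinguish them, I need Cre-negative and germline-null brains stained alongside ours. I'll check the probe coordinates, fix cutoffs using those brains, and have the slides coded. From the positive fractions, I'll work out (conditional − null) / (control − null), separately for D1 and D2. Truly spared D2 cells should come out close to 100%.

I shouldn't promise either outcome. Support for broad loss is limited, and its developmental explanation is unproven, so our own sections must decide.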